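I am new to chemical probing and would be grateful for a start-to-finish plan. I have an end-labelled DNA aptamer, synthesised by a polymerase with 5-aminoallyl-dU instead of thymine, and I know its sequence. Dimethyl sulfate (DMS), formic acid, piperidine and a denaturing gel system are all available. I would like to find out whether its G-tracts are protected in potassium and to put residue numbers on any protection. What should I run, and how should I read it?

The most important part is the reading. Standard instructions say that formic acid marks A and G, DMS marks mainly G, and thymines leave gaps. Your kind of DNA, an enzymatically made aptamer containing 5-aminoallyl-dU, is also cleaved at the modified residues in both reactions. Their bands look like guanines. Each one you count as a purine shifts all subsequent assignments, and agreement between lanes gives no warning.

1. Print the sequence and circle every aminoallyl-dU. Do this before you assign any guanine.
2. Fold 20 μl samples of the aptamer in 50 mM KCl and in 50 mM LiCl.
3. Working in a fume hood, add 2 μl of 10% DMS to each and leave for 2 minutes at room temperature. Quench and precipitate, then treat with 1 M piperidine at 90 °C for 30 minutes.
4. Make a formic acid/piperidine ladder from the same modified strand.
5. As a check on band identity, take the same sequence made with thymine through DMS/piperidine in lithium buffer. Load it next to the modified lithium sample, on the gel with your other reactions.
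6. In that pair of lanes, look for extra bands at substituted positions in the modified strand. Go by pattern and not exact height, since the modification can alter fragment mobility.
7. Working from the labelled end with your printed sequence, assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. The strength of the extra bands, and whether all modified sites give one, aren't established. Allow for one at each circle without forcing the count.
8. Give the aminoallyl-dU bands their own symbol, then compare the modified aptamer's potassium and lithium lanes at guanines only.

The footprint is fully usable when read this way. Write down the numbers of the guanines that fade in potassium, and use those to define your protected G-tracts.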